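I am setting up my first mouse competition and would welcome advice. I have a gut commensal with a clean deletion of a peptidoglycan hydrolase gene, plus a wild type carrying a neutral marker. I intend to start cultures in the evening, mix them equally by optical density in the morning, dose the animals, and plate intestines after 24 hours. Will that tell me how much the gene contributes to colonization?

It will tell you how stationary-phase cells fare. Some wall mutants are abnormal only while growing, and a deficit of tenfold or more can look almost neutral when the dose comes from an overnight tube. You cannot count on growth in the mouse to reveal it. This has little documentation across species, so check your own strain.

Start by photographing both strains in exponential and stationary phase in the medium you will use. A mutant whose shape changes makes the next step especially important.

Split the mice into two arms. Give one your morning cultures, and give the other both strains harvested during exponential growth, allowing for any mutant lag. Keep handling and live cell numbers alike, using plate counts because shape affects optical density.

For each animal, divide the mutant-to-wild-type output ratio by the plated ratio of its dose. Test the log indices between arms. The ratio of geometric means estimates the phase effect. Broth competitions and brief bile exposures in each phase will help explain any gap. Conclude that the gene contributes little only if both arms sit near one.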